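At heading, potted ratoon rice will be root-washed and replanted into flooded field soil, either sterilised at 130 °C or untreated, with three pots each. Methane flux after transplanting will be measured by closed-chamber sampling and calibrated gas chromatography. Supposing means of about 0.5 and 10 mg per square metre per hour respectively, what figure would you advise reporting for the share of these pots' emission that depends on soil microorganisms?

A sterilised-soil comparison assumes that heating removes the microbes while leaving the rest of the methane pathway working. That is simplest in bare soil, whereas these pots also contain a living plant that carries gas and brings its own microbes.

Heating at 130 °C can release ammonium, manganese and soluble organic matter, which might stress the roots. To explain a twentyfold fall, however, those changes would have to block nearly all methane escape. Rice transports gas largely passively through aerenchyma, both groups undergo the same washing and replanting, and bubbling remains available. Such a blockage is unlikely, and the extra soluble carbon would tend to favour methane production.

Washed roots are also not sterile, so they can carry methanogens into the treated soil. This could explain some or all of the remaining 0.5 mg per square metre per hour, but it could raise the microbial share by only five percentage points.

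The figure to report is about 95%, calculated as (10 − 0.5)/10, for these pots over the measured period. The remaining 5% should be described as residual emission after soil sterilisation, since it does not demonstrate methane production by the plant itself.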